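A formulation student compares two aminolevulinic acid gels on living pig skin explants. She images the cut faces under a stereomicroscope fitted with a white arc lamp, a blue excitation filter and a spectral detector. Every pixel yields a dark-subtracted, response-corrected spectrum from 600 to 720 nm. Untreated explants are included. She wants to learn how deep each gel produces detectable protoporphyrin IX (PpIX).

**1. Skin autofluorescence decreases across this window. Should she require a decreasing background?**

No. The detector also sees lamp light that escapes the filter and reflects from the explant. This can grow toward the red and dominate, especially on wet, shiny surfaces. Requiring a decrease would enlarge uncertainties and probably hide weak, deep PpIX.

**2. What should she fit instead?**

She should use nonnegative PpIX and photoproduct components plus b₀ + b₁(λ − 660)/60, with intercept and slope free to be positive or negative at each pixel. The line is a working approximation, so she should test it on untreated explants. Curvature or a measured leakage spectrum is warranted only if their residuals retain a consistent shape.

**3. How does she decide where detection ends?**

She estimates the covariance as s²(AᵀA)⁻¹, where s² is residual variance and A is the design matrix. A pixel counts when its PpIX amplitude exceeds its 99.99% confidence half-width, roughly four standard errors. One fixed cutoff would ignore differences in noise between tissue layers.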